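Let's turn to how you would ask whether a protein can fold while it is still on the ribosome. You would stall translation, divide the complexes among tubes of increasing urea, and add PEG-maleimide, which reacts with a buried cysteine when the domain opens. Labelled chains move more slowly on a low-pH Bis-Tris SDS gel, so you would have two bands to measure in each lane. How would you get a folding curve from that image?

You'll be tempted to drag one straight row of boxes across it. But those chains are still joined to tRNA, and SDS doesn't wipe out their past. For SecM-stalled E. coli complexes carrying FLN5, on 12% gels at pH 5.7, the peptidyl-tRNA runs lower after intermediate urea. Straight rows miss signal, and the dip looks deceptively like cleavage or unfolding. Digest the tRNA and migration becomes uniform. We know, then, that the shift needs the tRNA, though we don't know what happens to it.

With another construct, find out. Finish the incubation, quench the label, and only then give half of each sample RNase A, since a freed chain may fold differently. Run the halves side by side. The undigested bands should be higher; otherwise, digestion failed or the tRNA was already gone.

Ribosomes dissociate in high urea, so fit below about 3 M unless you've verified their integrity. If both sets are level, quantify normally. If only the undigested set dips, follow the bands lane by lane and take labelled over total signal.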